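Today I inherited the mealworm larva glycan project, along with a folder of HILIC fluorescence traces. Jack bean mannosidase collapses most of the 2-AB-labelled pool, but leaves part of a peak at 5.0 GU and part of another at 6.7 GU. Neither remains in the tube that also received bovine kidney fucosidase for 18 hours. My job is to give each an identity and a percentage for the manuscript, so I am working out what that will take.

This pattern can arise when terminal GlcNAc shields a mannose arm and something removes the shield. Kidney fucosidase may bring along up to about 0.2% β-N-acetylglucosaminidase, which over 18 hours could uncap a minor glycan for mannosidase to finish. Core fucose would not have protected the arms anyway, so these losses do not establish it.

Above all, I need a glucosaminidase digest and masses. I will set up four aliquots: untreated, glucosaminidase only, mannosidase only and fucosidase only. If my peaks are GlcNAc-capped, glucosaminidase should move them to about 4.3 and 6.2 GU. A similar step with fucosidase would be ambiguous, because losing either sugar costs roughly half a unit. Mass spectrometry will distinguish an extra GlcNAc (203.08 Da) from fucose (146.06 Da), or show both.

Contamination is only my likely explanation. To test it, I can give our lot a fucose-free, GlcNAc-terminated standard at the same substrate amount, dose and time. Meanwhile I will write "fucosylation not established" and take percentages from the untreated trace, since mannosidase has already shrunk both peaks.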